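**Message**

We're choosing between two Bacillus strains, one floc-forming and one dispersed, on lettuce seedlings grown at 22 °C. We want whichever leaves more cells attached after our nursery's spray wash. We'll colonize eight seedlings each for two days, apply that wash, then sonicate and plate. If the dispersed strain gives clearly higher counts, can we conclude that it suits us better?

**Reply**

You are washing before counting, with strains that may shed differently. That misleads when the lost material belongs to the quantity of interest. In rankings of overall colonization, for example, thick Bacillus biofilms shear off and good colonizers get underrated.

Your quantity, however, is the population that withstands this particular wash. Cells that come off are rightly excluded, so yes, that result would favour the dispersed strain.

Go ahead with washed-root counts. Spray both groups identically, sonicate each root in 1 mL of saline until counts plateau, and plate dilutions. Compare mean log CFU per millimetre, and report the difference as one in wash-resistant attachment.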